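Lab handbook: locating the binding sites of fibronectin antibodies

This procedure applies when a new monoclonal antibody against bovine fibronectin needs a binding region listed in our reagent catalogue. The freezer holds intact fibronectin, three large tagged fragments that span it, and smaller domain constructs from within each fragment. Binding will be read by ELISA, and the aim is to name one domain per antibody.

1. Run the domains, large fragments and intact protein together. A blank fragment cannot exclude its domains: some antibodies bind the SARS-CoV-2 spike trimer and its N-terminal domain yet miss S1, the subunit containing that domain.
2. Use equal molarities, since equal masses supply more copies of small constructs.
3. Try direct coating and tag capture, because presentation might matter. Switch formats if capture restores binding.
4. Include a control antibody that binds each domain and its parent fragment. It shows that both are present, though your epitope may still be unavailable.
5. Check positive domains on intact fibronectin, using knockouts and competition with mapped antibodies. Fragments can disagree with the whole protein, and mutations can act indirectly.

Is this certain to find the site? No. Capture may rescue nothing, and the spike example rests on one pair of commercial fragments, so only your own plate can show whether fibronectin behaves similarly. Keep every positive domain as a lead, and catalogue it as the binding site only when both checks on intact protein agree.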